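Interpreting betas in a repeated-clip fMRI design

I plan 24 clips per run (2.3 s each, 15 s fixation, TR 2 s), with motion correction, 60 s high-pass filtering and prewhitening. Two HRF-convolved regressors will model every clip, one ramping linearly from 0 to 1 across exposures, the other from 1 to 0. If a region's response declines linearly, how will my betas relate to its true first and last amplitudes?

A GLM builds each clip's predicted amplitude from the weighted sum of your regressors. If x runs from 0 at the first exposure to 1 at the last, that amplitude is β_falling × (1 − x) + β_rising × x. This is a straight line with the two betas as its endpoints.

Because the regressors share onsets, you might wonder whether they can be separated. However, one is dominated by early clips and the other by late clips. Across 24 exposures their correlation should be roughly 0.5 after filtering, giving a variance inflation factor of only about 1.3. The clips also recur every 17.3 s, well within the frequencies that a 60 s high-pass filter retains, so their changing heights survive filtering. Both betas are readily estimable.

The falling beta therefore estimates the true first amplitude, and the rising beta estimates the true last amplitude, relative to fixation and assuming a reasonable HRF fit and identical regressor scaling. A response declining from 1.0 to 0.4 gives a falling beta of about 1.0 and a rising beta of about 0.4. The positive rising beta simply means that the region still responds at the end.

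Test the decline with the contrast falling minus rising. Dividing that difference by 23 gives the drop per exposure, and averaging the betas gives the mean response. Leave orthogonalisation off so that the betas keep these meanings.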